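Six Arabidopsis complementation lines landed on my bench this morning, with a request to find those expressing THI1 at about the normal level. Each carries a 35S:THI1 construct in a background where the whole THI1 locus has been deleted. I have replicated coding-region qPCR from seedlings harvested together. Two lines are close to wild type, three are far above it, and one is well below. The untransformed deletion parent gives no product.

A hasty pick would be wrong if a wild-type reading concealed a mixture of transgenic RNA and reduced native RNA, so I should check whether that is possible here. It is the worry in plants carrying THIC and THI1 transgenes on top of their own genes. Their totals can look ordinary with free thiamin up more than tenfold, apparently because both native copies are repressed, even though only THIC has a riboswitch. For those plants I would want construct-specific assays and each vitamer measured.

My lines have no native THI1 to turn down. The locus is gone, and the blank deletion parent confirms that the primers pick up nothing else. Every THI1 transcript I count in these lines comes from the construct, so the existing assay answers the question.

I'll normalize to the reference genes, calibrate to wild type, and check the spread among replicates as usual. Then I'll recommend the two lines near wild type as having approximately normal THI1 transcript levels in seedlings. There is no reason to order more primers.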